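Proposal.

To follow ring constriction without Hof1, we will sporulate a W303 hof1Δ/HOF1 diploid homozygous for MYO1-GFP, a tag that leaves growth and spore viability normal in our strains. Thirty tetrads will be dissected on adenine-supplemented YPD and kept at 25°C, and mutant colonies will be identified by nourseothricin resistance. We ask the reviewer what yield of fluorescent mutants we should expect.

Review. One might fear that tagging myosin would itself cost spores, but the applicants' tagged strains are healthy. What I question is the treatment of 25°C as protective in its own right. Permissiveness belongs to the whole growth condition, and a delicate mutant can live or die at one temperature according to the recipe of the agar. More nutrients need not mean better survival.

Segregation will supply sixty mutant spores, but on the proposed plates I expect no colonies from them. In W303, hof1Δ spores die on YPD at 25°C, with or without added adenine. The mechanism is unknown. The applicants would have nothing to film, and might wrongly blame an interaction with the tag.

Most hof1Δ spores in this background grow at 25°C on synthetic glucose medium, and I recommend dissecting directly onto it. Each litre should contain 6.7 g yeast nitrogen base with ammonium sulfate, 20 g each of glucose and agar, and complete supplements covering every W303 requirement. With no selection and about four to seven days of growth, a majority of the sixty should appear as small colonies beside larger sisters. Marker scoring, stock cultures and precultures for microscopy should all remain on synthetic medium at that temperature.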